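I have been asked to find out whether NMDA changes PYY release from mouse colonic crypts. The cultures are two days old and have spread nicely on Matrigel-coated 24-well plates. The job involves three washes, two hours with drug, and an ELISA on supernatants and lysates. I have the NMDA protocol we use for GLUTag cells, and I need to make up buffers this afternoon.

That protocol omits Mg²⁺ to unblock the receptor, and I shouldn't copy it. GLUTag cells cope, but established crypts can lift quickly, even with calcium present, probably because integrins need magnesium. I'll put 1.2 mM MgCl₂ in every wash and, by default, the drug incubation. The evidence is anecdotal, so I'll take spare wells through the whole procedure at 1.2, 0.6, 0.3 and 0.1 mM, counting the same fields before and afterwards. I'll only stimulate at a lower concentration if attachment, LDH leakage, basal release and the forskolin/IBMX response match those at 1.2 mM.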